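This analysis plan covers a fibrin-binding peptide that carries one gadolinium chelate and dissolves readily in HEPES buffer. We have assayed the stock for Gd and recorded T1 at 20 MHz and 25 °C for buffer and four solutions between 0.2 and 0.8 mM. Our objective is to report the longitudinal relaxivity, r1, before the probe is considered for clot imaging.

A quick slope through these points could overstate dilute relaxivity, because even hydrophilic peptides may self-associate and tumble more slowly. Limited, indirect evidence suggests r1 can double between 0.02 and 2 mM, although a narrow series looks straight. We will therefore cover that whole range, replicating the blank and weakest solutions. For each sample, we will calculate r1 = [1/T1 − 1/T1(buffer)]/c, using seconds and mM Gd. We will report one relaxivity only if these values agree within error. Otherwise, we will report the curve and any dilute plateau.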